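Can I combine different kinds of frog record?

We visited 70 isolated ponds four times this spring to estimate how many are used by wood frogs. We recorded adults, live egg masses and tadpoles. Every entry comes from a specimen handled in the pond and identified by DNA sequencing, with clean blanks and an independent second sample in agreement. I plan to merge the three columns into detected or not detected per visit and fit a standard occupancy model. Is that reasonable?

Best answer: Yes. Merging causes trouble when some records could come from unoccupied sites, as when old droppings are judged fresh or a distant call is placed inside a plot. Then each sign needs its own true and false detection rates, anchored by observations graded as unambiguous.

Your entries all come from living specimens, handled on site and genetically verified, so each already confirms use this spring. Merge the columns and fit the standard model. Let detection vary with visit date, since the life stages available change through the season, and check the fit as usual.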